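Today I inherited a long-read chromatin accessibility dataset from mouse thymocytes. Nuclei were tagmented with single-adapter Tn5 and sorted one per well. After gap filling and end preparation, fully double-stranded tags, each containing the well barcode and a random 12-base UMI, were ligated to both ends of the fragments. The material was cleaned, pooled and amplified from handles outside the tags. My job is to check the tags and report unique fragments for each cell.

I need to settle whether a read's two UMIs are separate labels or copies of one label. In single-adapter libraries tagged by droplet PCR, they are usually copies. A strand tagged only at its 5′ end probably folds back through its complementary adapters and extends across its own UMI.

We do have one Tn5 adapter, but our UMIs were ligated independently before amplification. Each amplifiable fragment already had both tags when PCR began, so there was no untagged end waiting to acquire one. I can treat them as separate labels and follow the ordinary workflow.

1. I'll locate the outer handles, extract both tags, and reverse-complement one so that they read in the same direction.
2. I'll correct the barcodes against the known well list. Both ends were tagged in the same well, so their barcodes can support each other. Irreconcilable pairs go into a file of possible chimeras. Reads with just one legible, confidently assigned barcode can stay.
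3. I'll record the two UMIs in separate fields and never form a consensus between them.
4. I'll compute their edit distance, then repeat after shuffling UMIs among reads from the same cell. Both distributions should form a broad peak around 7–8. Exact matches should occur at about 4^(−12), or one in 17 million, if synthesis is uniform. Should a spike appear at zero, I'll first check whether my parser extracted one end twice.
5. I'll trim and align the inserts, flagging any insert followed by its own reverse complement as an artifact.
6. I'll group duplicates by cell barcode and insertion coordinates. Within each group, UMIs from the same genomic end should agree apart from errors, which gives me a check on the grouping.

Then I'll report the number of groups per cell, along with duplicate and barcode-conflict rates.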